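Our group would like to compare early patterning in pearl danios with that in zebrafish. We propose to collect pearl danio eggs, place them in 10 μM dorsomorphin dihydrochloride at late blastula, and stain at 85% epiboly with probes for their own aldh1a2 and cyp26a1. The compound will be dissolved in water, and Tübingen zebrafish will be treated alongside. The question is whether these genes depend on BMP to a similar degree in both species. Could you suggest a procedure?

Start by dosing both species with their chorions removed. In Tübingen zebrafish, your treatment causes moderate dorsalization after dechorionation and much less in intact embryos, though the evidence for that drop is less firm. Whether pearl danios behave similarly is unsettled. If you simply soak the eggs, a weak response could look like an evolutionary difference when it comes from how the embryos were prepared.

1. Freeze aliquots of a 10 mM aqueous stock at −80°C, and use the same batch for both species.
2. Dechorionate the zebrafish and most of a pearl danio clutch before late blastula. Handle future drug and control embryos alike, and rest them on agarose. Keep the remaining pearl danios intact to check whether removal matters in this species.
3. Divide each set between drug and vehicle. Use 8 μL of stock in 8 mL of medium for 10 μM, and 8 μL of water for controls. Begin at late blastula, judging stage by appearance, and keep the drug on.
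4. Fix samples at 85% epiboly and hybridize. Treated zebrafish should show strong aldh1a2 extending towards the ventral midline and no ventral cyp26a1. Leave the cyp26a1 signal in the margin and anterior neurectoderm out of that score.
5. Compare treated pearl danios with their own controls, which will tell you where the genes are normally expressed.
6. Raise the remaining embryos from all four pearl danio groups. Examine elongation at early somite stages and tail defects at about one day. Clear, equal dorsalization in the two drug groups, with healthy controls, would let you leave their chorions on in later work.

Don't count on DMSO, earlier exposure or a higher concentration to stand in for removal. Base this first species comparison on dechorionated embryos at 10 μM, using only runs in which the zebrafish show the expected changes.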